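Crystal violet staining is meant to measure how much bacterial film coats a vessel. The dye is dissolved in ethanol and read, but treated films can retain more than controls, masking an increase. A second extraction with acetic acid exposes the remainder. Wherever recovery is selective, the leftovers need measuring.

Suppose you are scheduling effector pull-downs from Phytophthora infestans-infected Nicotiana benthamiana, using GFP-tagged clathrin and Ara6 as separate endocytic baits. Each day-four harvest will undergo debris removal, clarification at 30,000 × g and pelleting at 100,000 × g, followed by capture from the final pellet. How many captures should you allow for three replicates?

This schedule leaves one fraction unexamined, and whatever preferentially settles there will be missing from the result. The clarification pellet is the equivalent of the still-purple vessel. It probably contains the larger loaded compartments, so ignoring it can make an associated effector appear negative.

Here the leftovers should become the primary sample: effectors co-purify mainly from the 30,000 × g pellet and weakly at best from the faster one. The evidence covers few effectors, so begin with both.

1. Allow twelve captures, covering two baits, two pellets and three replicates, plus controls.
2. Homogenize and resuspend without detergent.
3. Capture each pellet separately on anti-GFP beads, prioritizing the slower if material is scarce.
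4. Compare eluates from equal tissue, as total effector and effector per captured bait.
5. Choose the fraction for later work from those eluates, since both crude pellets can contain bait and effector.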